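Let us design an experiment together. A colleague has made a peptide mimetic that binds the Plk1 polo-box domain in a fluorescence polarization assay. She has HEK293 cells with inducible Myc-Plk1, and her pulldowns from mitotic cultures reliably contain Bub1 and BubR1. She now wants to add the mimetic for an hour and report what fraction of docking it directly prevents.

Make phosphorylated PBIP1, also called CENP-U, the partner you measure. Plk1 creates that docking site itself, whereas Bub1 and BubR1 get theirs from Cdk1. Inhibit Plk1 and those two can lose a third to more than half of their binding without being displaced, probably because Cdk1 activity sags. Neither nocodazole nor okadaic acid guarantees protection.

Resolve the slower PBIP1 band, subtract background and divide by the Myc-Plk1 recovered. Call that R. Apparent inhibition is then 1 − R(mimetic)/R(vehicle).

Now do the same with resistant Plk1. Change a residue the mimetic touches, and establish with purified protein that phosphopeptide still binds when the mimetic is present. A mutant that binds nothing tells you nothing. Whatever a fully resistant bait loses reflects indirect or off-target action.

Look at your inputs too, since self-priming can also fail while total PBIP1 stays constant. A shrinking shifted band calls for briefer or gentler treatment.

This advice rests on thin evidence, and results differ between groups. Keep Bub1 and BubR1 on the resistant-bait blot to learn whether it applies to your cells.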